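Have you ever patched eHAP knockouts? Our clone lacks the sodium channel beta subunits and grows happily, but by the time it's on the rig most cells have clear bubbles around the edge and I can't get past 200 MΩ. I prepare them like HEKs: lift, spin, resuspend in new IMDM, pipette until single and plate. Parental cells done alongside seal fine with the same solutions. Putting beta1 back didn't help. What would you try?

My best bet is the fresh IMDM together with the pipetting. The bubbles sound like blebs, which can prevent gigaseals, and both steps promote them in BeHAPe, the eHAP beta subunit knockout, while parental cells cope. The tendency is probably off-target, which would explain why beta1 didn't help.

I'd change the preparation first:

- Make conditioned medium. Grow the cells to confluence in IMDM with 10% serum, leave them another week, then filter the medium at 0.22 µm and store at 4°C. Medium from a younger culture is worth trying meanwhile, but may not work.
- Lift at 50 to 70% confluence with Versene, or Accutase for 3 to 5 minutes if needed. Wash and resuspend in conditioned medium, spinning at just 100 g for 3 minutes.
- Pass them straight through a 10 µm nylon mesh, then pipette gently and sparingly. The pores are about one cell wide, whereas a 40 µm strainer passes clusters.
- Plate sparsely in conditioned medium across several 35 mm plastic dishes, and record 12 to 16 hours later. Pilot poly-lysine coverslips if you need glass.
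- Take out one dish at a time, rinse it straight away and finish within about 30 minutes in the bath, as the cells then deteriorate.

IMDM also turns alkaline quickly in room air, so equilibrate it in the incubator for at least an hour with the cap loose. If blebs only appear in the bath, measure the osmolality of the medium and bath, and match them to within about 10 mOsm.

Expect only a partial fix, and check it in your clone. Split one gently lifted suspension between fresh and conditioned medium, then triturate half of each and put the rest through the mesh. Look immediately, the next morning, and ten minutes after moving into bath solution. Try about five seals on smooth cells from the best condition, avoiding any with blebs.

If they still bleb, seed sparsely one or two days ahead and patch without lifting. If even those won't seal, check for mycoplasma and try an earlier vial or an independent clone before calling it a phenotype. Prepare the parental cells the same way for any comparison.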